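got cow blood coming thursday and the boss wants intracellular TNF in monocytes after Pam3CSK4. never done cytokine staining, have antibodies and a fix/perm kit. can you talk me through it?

I'd use whole blood, collected in heparin (EDTA inhibits stimulation), kept at room temperature and used that day. Before Thursday, check that your antibodies recognise bovine TNF and CD14, and that you have brefeldin A, red cell lysis buffer and a fixable viability dye.

Mix 200 µL blood with 200 µL RPMI in polypropylene tubes. Set up unstimulated, Pam3CSK4 (1 µg/mL) and LPS (1 µg/mL, your positive control), plus a spare stimulated tube to stain without anti-TNF. Incubate at 37 °C with CO2, add brefeldin A to every tube at 10 µg/mL after 30 to 60 minutes, and continue for four hours. Don't miss the brefeldin, as it traps TNF inside the cells.

Add EDTA to 2 mM for ten minutes to release stuck monocytes, lyse the red cells and wash in PBS, spinning at 400 g for five minutes. Stain with viability dye and CD14 for 20 minutes, cold and dark. Wash, fix for 20 minutes, then wash twice in perm buffer. Stain TNF for 30 minutes in perm buffer, wash twice in it, and resuspend in staining buffer.

Run single-stain compensation controls, collect about 5,000 live, single CD14-positive monocytes, and set the TNF gate using the unstimulated tube. If only LPS works, titrate fresh Pam3CSK4. If neither works, check the brefeldin, permeabilisation and TNF antibody.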